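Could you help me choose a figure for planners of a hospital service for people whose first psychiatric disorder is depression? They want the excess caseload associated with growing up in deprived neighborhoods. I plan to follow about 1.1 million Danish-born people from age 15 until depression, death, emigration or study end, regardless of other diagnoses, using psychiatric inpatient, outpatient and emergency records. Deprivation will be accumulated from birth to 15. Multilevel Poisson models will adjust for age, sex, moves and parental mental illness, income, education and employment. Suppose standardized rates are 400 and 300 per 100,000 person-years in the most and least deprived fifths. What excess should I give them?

The subtraction gives 100 per 100,000 person-years. If I imagine the planners using that and finding their service overprovided, despite a well-fitting model, I trace the error to who counted as a case. The service takes people whose first psychiatric disorder is depression, whereas the study also counts depression following ADHD, anxiety, substance misuse or psychosis. Adjusting for parental illness cannot detect that mismatch.

I expect it to matter, because earlier diagnoses are common among young hospital patients with depression and tend to be more common with deprivation. Purely as an illustration, if 45% of cases in the most deprived fifth and 35% in the least had an earlier diagnosis, the eligible rates would be 220 and 195, an excess of only 25. Even an equal 40% share would reduce it to 60.

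I would therefore not give them 100, which describes all first hospital depression diagnoses and probably overstates their excess substantially. I would rerun the analysis, excluding people diagnosed before 15, treating any other first psychiatric diagnosis as a competing event, and handling same-day diagnoses according to the service's rules. I would then apply the standardized, age-specific differences in eligible cases to their catchment population. The right figure needs that rerun.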